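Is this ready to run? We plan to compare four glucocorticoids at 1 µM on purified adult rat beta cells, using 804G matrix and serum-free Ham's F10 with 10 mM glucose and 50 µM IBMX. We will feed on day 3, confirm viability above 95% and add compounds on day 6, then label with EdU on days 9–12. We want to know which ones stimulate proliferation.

Your protocol has a holding period before the test, with survival as the only evidence that it is harmless. Cells can come through such a period alive but altered, and the change may show only when they are challenged. Pseudomonas bacteria briefly handled in buffered saline remain viable, yet for unknown reasons can form far fewer colonies on rich agar containing triclosan, an agent they ordinarily withstand.

Your six drug-free days are the holding period, and the steroids are the challenge. All four could look inactive even after the cultures pass your quality check.

So change the schedule before you run it. In this system the proliferative response to glucocorticoids can be gone by day 6, with viability still around 98%. Nobody knows the mechanism, but exposure begun by day 3 works.

Add compounds and vehicle on day 1, including 1 µM methylprednisolone as a positive control, and renew them with the medium every three days. Keep 10 µM EdU on days 9–12, because continuous treatment will still be recruiting cells then. Count live cells at baseline and in parallel day 12 wells, expecting roughly a 1.5-fold increase with methylprednisolone.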